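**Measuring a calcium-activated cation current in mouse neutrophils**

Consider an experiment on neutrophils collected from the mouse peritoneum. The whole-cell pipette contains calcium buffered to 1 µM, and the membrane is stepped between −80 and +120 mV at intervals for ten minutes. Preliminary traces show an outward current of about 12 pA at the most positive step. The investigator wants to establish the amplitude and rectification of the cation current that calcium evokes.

Put an anion channel blocker in the bath before break-in and leave it there. Start with 100 µM NPPB, or use 10–20 µM DCPIB. Tamoxifen is unsuitable because it needs a couple of minutes to work and eventually makes cells leaky.

The customary precautions, chloride substitution and a little extra bath osmolarity, can fail at this signal size. Neutrophils develop their "swelling-activated" anion current simply through being dialyzed, even when the bath is 10–20 mOsm hypertonic. Moreover, the channel is only about six times less permeable to gluconate than to chloride, and aspartate and methanesulfonate cannot be presumed better. The resulting current can exaggerate both amplitude and outward rectification.

Amphotericin perforated patch avoids this activation and deserves consideration whenever pipette delivery is unnecessary. Here it would exclude the calcium buffer, and the NADPH oxidase may also switch on spontaneously. It is nevertheless the best configuration for testing whether the blocker alters the cation current, which could be evoked with a calcium ionophore. Do that test before settling the recipe.

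Prepare both solutions with gluconate in place of most chloride. Calculate pipette ionic strength as I = ½Σcz², where c is each ion's concentration and z its charge, and aim for 150 mM. Substituting sugar for salt can enlarge the anion current severalfold. Add 100 µM free Zn²⁺ to the bath against proton current, remembering that it leaves anion current untouched. Gluconate binds zinc and calcium, so increase both totals.

Finally, follow pilot cells for the entire ten minutes. Be suspicious of an outwardly rectifying component that builds over minutes, appears instantly on stepping and has no tail. It may sag beyond about +90 mV, although a flat trace excludes nothing. Change the bath to chloride, keeping free divalents fixed and correcting junction potentials. Extra outward current signals incomplete block. This check matters because support for blocker use in gluconate is qualitative, and the residual depends on your solutions.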